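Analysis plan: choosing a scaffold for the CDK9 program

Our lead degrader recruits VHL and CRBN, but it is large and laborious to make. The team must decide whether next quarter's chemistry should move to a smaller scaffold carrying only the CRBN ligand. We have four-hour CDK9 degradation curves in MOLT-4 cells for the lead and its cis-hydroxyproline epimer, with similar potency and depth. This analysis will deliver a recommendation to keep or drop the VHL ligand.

The existing curves cannot justify dropping it. The epimer may accumulate more, letting CRBN compensate for a substantial lost VHL contribution.

The decision will rest on the unchanged lead in matched wild-type and VHL-knockout cells. Slower or less potent degradation across independent knockout clones will favor keeping the ligand. If neither measure changes, we will pursue the smaller scaffold.

Because this exposure effect is sparsely documented, we will also measure CRBN tracer displacement and calculate IC50(live)/IC50(lysed) for both compounds. A lower epimer ratio with equal lysed values will suggest greater intracellular availability.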